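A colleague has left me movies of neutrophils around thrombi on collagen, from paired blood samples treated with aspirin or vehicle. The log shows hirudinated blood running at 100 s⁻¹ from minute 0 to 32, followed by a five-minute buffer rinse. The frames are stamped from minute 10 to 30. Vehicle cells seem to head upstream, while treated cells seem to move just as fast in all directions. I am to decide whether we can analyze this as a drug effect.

The rinse made me check the clock. When neutrophils are filmed after blood has been washed out or halted, even healthy ones become sluggish and lose their upstream heading. Aimless tracks from such a movie would tell me little about a drug.

Here the last frame precedes the buffer by two minutes. Every recorded step happened in flowing whole blood at a suitable shear, and a later rinse cannot alter it. I can use the movies as they stand and make the usual paired comparison.

I will discard rolling tracks by the same criteria in both arms. For each donor and treatment, I will calculate mean crawling speed and the fraction of steps pointing upstream. Then I will report the aspirin-minus-vehicle differences with confidence intervals, treating donors as the replicates.

If the numbers bear out the impression, I will write that aspirin reduced directional migration while sparing motility. That would fit a weaker platelet signal, although these movies cannot identify the attractant.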